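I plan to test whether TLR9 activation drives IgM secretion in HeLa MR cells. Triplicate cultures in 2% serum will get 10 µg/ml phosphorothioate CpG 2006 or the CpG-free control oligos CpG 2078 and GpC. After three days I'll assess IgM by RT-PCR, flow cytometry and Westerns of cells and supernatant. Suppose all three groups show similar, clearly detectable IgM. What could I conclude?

You could conclude that IgM is detectable and shows no CpG-specific increase at this dose and time, but you couldn't say whether TLR9 drives its secretion.

The difficulty is that every culture receives an oligo. Assuming that your controls share the phosphorothioate backbone, they aren't reliably inert. That backbone can engage TLR9 without a CpG motif and also has effects independent of the receptor, and 10 µg/ml, roughly 1.3 µM for CpG 2006, is a substantial dose over three days. Similar IgM could therefore mean that all three oligos stimulated the cells, or that the cells make IgM constitutively and none did anything. Agreement among RT-PCR, flow cytometry and Westerns can't separate those explanations, because all lack an unstimulated baseline.

Add a vehicle-only group and an oligo titration, then repeat with TLR9 knocked down or knocked out. If the oligos raise IgM secretion above vehicle and that rise disappears without TLR9, the receptor is driving it. If vehicle matches all three, production is constitutive under these conditions.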